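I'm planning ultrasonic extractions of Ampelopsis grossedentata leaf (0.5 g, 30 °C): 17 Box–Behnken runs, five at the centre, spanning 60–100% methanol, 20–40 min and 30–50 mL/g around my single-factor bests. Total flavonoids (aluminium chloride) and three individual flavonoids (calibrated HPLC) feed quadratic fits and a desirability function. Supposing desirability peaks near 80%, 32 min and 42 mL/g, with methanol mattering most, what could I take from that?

That peak would sit inside all three ranges, and it makes chemical sense. Some water swells the leaf and helps dissolve polar flavonoids, while methanol dissolves the less polar ones, so an intermediate mixture should do best. Extra time and solvent give diminishing returns as extraction nears completion.

Could the quadratics be giving you a peak that the real extraction won't deliver? That would need a response that bends sharply between tested settings, or an optimum far from your data. In coded units, though, yours is at 0 for methanol and +0.2 for both time and ratio. That is almost on top of the centre, which you'll have measured five times. Extraction changes smoothly, and another 2 min and 2 mL/g leave very little room for the prediction to go astray. Those replicates also give you the usual lack-of-fit test, and I'd expect a routine confirmation extraction to match within ordinary experimental scatter.

So you could take about 80% methanol, 32 min and 42 mL/g, which is 21 mL for your 0.5 g, as the best compromise among your four responses at 30 °C, with yields close to those predicted. Your single-factor choices were already near the optimum. Over these ranges, methanol strength is the setting to control most carefully, while small departures in time or volume should cost little.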